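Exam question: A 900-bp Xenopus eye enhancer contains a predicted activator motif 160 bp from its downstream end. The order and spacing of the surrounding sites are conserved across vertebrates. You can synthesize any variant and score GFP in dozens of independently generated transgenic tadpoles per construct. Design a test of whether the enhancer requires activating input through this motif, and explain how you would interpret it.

Model answer: Integration position can distort expression in an individual, but dozens of independent animals keep any one insertion from deciding the result.

The conserved arrangement matters more, since it hints at interdependent parts. In such a system, corrupting a part and taking it away are different experiments. Corruption may impede the surviving parts, whereas a broad removal may eliminate both a driving force and its restraint.

Substituting this motif could therefore darken the eye by disabling a larger protein complex, overstating its necessity. Deleting the region could hide a real activator by also removing a repressor. Several substitutions can indeed silence a mouse enhancer that tolerates the deletion, but the mechanism is inferred and its relevance to frogs must be tested.

I would compare the wild type with two different substitutions covering the motif and preserving spacing, and with downstream truncations of about 200 and 280 bp. For each, I would record expressing animals out of all transgenics, plus pattern and brightness. Loss with both approaches would support activating input, although truncation removes other sites too.

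If the substitutions were silent and the truncations active, I would invert 50–80 bp around the motif, with and without a substitution, repeating with other breakpoints to control for junctions. A rescued mutant beside a working unmutated inversion would support local disruption.

Before rejecting activating input, above all if there were no rescue, I would mutate neighboring sites alone and combined with the original substitution. Brighter or restored eye expression would suggest a neighboring repressor.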